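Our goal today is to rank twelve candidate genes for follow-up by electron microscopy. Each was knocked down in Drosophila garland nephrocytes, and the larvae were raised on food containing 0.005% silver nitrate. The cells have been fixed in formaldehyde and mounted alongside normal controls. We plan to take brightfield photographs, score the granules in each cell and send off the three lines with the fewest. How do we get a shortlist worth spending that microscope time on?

Your ranking depends on seeing the granules, and untreated silver inclusions can be so faintly yellow that healthy cells look defective. So develop them first. Focus in brightfield, shine the mercury lamp through the DAPI cube for about ten timed seconds, then return to brightfield and photograph with fixed settings. The ultraviolet light turns the inclusions permanently brown. Give every cluster the same dose, including controls and apparently empty cells, or you will partly be ranking light exposure. Ten seconds is only a starting value, so check on a spare control that longer exposure adds no darkening.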